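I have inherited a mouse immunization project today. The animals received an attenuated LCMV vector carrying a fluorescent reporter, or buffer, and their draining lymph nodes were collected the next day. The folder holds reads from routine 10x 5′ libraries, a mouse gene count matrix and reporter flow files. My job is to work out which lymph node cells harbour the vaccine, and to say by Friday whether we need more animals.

I need to realign these reads with NP, GP, L, Z and the reporter added to the mouse reference as annotated genes. The missing poly(A) tails tempt me to write the libraries off, but unmodified oligo-dT does recover LCMV vector RNA in the 5′ kit. A mouse-only matrix simply has nowhere to record it.

That behaviour is established for cultured human blood cells, so I cannot borrow their detection rates for a lymph node. I will pilot one immunized sample and one buffer sample, checking for at least 30,000 reads per cell.

I will provisionally count any vector transcript as a positive call. The buffer sample should have none, and I will raise my cutoff if empty droplets or lymphocytes from the immunized mouse suggest ambient RNA. If the pattern broadly agrees with flow, I will process the rest and tabulate RNA-positive cells over total cells by mouse and type. Only weak signal despite convincing reporter fluorescence would make me consider custom primers and new animals.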